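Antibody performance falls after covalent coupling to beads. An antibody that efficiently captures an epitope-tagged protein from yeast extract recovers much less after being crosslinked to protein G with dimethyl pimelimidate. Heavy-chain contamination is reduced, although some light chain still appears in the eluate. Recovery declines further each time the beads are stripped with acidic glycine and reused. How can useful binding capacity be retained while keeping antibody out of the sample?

Your best bet is to crosslink more gently and stop stripping with acid. DMP modifies lysines, including any near the binding site, and repeated low pH progressively denatures the antibody. Light chain escapes because not every chain gets crosslinked.

Bind about 2 to 5 µg of antibody per 10 µl of settled beads, then compare 5 mM DMP with the usual 20 mM, freshly dissolved in borate at pH 9, for 30 minutes. Quench with ethanolamine. BS3 at 0.5 to 2 mM in PBS is also worth trying, although it too targets lysines. Remove uncoupled antibody with one brief glycine wash and neutralize immediately.

Test uncrosslinked, crosslinked and glycine-washed crosslinked beads on equal lysate, blotting both flow-through and eluate. More bait in the flow-through shows which step costs capacity, whereas good depletion with poor recovery points to elution.

Elute with tag peptide if available, around 150 µg/ml for 3xFLAG. Otherwise, use SDS buffer without reductant at 50 to 65°C for 10 minutes, and add DTT only after removing the beads, which keeps most light chain behind. Treat those beads as single use.

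If any crosslinking kills binding, use peptide elution from uncrosslinked beads, a commercial anti-tag resin or a nanobody resin. For blots alone, a conformation-specific secondary or directly conjugated primary usually makes crosslinking unnecessary.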